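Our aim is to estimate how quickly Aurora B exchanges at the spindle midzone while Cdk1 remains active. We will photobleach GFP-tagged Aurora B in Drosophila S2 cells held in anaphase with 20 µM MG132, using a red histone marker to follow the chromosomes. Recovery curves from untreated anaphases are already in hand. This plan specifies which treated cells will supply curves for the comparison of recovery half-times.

Usable curves come from cells in which inhibition takes hold after sisters separate but before cyclin B is gone. In S2 cells, that requires MG132 to arrive roughly 30–60 minutes before onset. Dosing at onset works in human RPE1 and U2OS cells, but here we would be bleaching normally exiting cells and could wrongly conclude that persistent Cdk1 activity changes nothing.

**Acquisition.** Since onset cannot be forecast that early, we will mark many metaphases, image them once, dose the dish, and revisit them at five-minute intervals for at least an hour with the drug present.

**Eligibility.** We will calculate lead time as onset time minus addition time. Cells with values of about 30–60 minutes will be bleached once their separated chromatids have stayed condensed well beyond normal exit. This range is provisional, so we will first plot fate against lead time to confirm it.

**Comparison.** We will inspect whole movies and discard curves recorded after reversion to a metaphase-like arrangement. The remaining half-times will be compared with untreated values and reported as describing an anaphase-like state.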